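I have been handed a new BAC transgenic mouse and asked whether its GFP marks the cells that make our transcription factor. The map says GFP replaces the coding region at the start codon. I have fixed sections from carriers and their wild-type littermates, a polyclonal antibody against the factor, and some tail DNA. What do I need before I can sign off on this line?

Normally I would count double-positive cells, but if the construct kept an in-frame piece of the factor, my antibody could be staining the reporter itself. Even wrongly labeled cells would then pass. So I will first compare confocal planes from both genotypes, watching for a nuclear stain that spreads into the cytoplasm with GFP. I will also sequence from the 5′ untranslated region into GFP and compare any retained residues with the immunogen. If I find a fusion that stains when expressed in other cells, I must drop the overlap and compare carriers' GFP and littermates' native protein against an independent cell-type marker.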